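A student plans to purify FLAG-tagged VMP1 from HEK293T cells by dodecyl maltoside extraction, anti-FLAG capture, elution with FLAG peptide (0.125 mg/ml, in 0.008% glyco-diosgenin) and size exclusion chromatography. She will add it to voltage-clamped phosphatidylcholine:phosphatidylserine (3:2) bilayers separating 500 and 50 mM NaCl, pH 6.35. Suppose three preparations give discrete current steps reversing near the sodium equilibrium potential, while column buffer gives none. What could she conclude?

I first want to know what the reversal potential says. A tenfold NaCl gradient puts the sodium equilibrium potential roughly 55 to 58 mV from zero, with chloride's on the opposite side. A nonselective leak would reverse much nearer zero, so this pathway strongly favours sodium over chloride, although the negatively charged phosphatidylserine may enhance that preference.

Could FLAG peptide be responsible? It starts at roughly 0.1 mM, but it is only about 1 kDa and should separate well from a protein-detergent complex on the column. It is also very hydrophilic and negatively charged at pH 6.35, making it a poor candidate for entering an anionic bilayer. The attached tag has the same chemistry, so I dismiss both.

Detergent can disturb bilayers too, and concentrating a protein can enrich micelles above the level in column buffer. But glyco-diosgenin is mild and will be heavily diluted in the chamber, and I would expect detergent damage to give irregular leaks more often than repeatable, selective steps.

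What I cannot size from these data is a co-purifying channel. Bilayers report single molecules, and a consistent contaminant would recur in all three preparations while being absent from buffer.

I think she could conclude that her purified VMP1 preparations reproducibly form cation-selective channels, with VMP1 the likeliest source. She has not shown selectivity for sodium over other cations, which requires ion substitution. To assign the pore firmly to VMP1, I would test matching fractions from a mock purification and look for a VMP1 mutation that changes conductance or selectivity.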